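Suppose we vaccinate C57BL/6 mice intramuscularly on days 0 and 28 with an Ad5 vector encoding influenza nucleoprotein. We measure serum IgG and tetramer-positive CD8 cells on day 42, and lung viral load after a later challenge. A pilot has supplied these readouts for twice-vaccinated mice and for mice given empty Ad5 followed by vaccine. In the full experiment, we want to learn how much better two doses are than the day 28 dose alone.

Start from what produces a titer. The first injection exposes a mouse to both nucleoprotein and Ad5, and memory of either can change the response on day 28.

1. Let m be the mean log titer when vaccine follows buffer. Call this group B, so B = m.

2. Let v be the change caused by earlier vector exposure. Empty Ad5 followed by vaccine gives C = m + v.

3. Let s be the further change from including antigen in the first injection. Two vaccine doses give A = m + v + s.

4. Omitting the prime removes both exposures, so its total benefit is A − B = v + s.

5. The pilot measures only A − C = s, which misses that target by −v. Prior Ad5 usually weakens or eliminates antibody and CD8 responses to encoded antigens, making v negative and the pilot's estimate too large. If suppression were tenfold, a prime that really doubled titers would appear to raise them twentyfold.

6. A and C alone cannot reveal v. We must therefore run B alongside them as the primary comparator, with matched dose, route and timing. Then v = C − B, and (C − B) + (A − C) = A − B. Add D, given buffer twice, as the challenge baseline.

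7. Each readout has its own v. Estimate it separately for IgG, CD8 cells and log viral load, with confidence intervals and two-sided tests. For viral load, a positive v means poorer protection.

8. Confirm exposure by measuring anti-Ad5 antibodies, and inspect detection limits. Undetectable virus in both A and C cannot establish equivalence.

The algebra does not fix the sign of v. Laboratories disagree, and antibodies can rise against fiber-displayed epitopes or, on limited evidence and for unknown reasons, Friend virus antigens. Expect suppression, but verify it from your own C − B.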